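A measurement that gathers several contributions exaggerates whichever one we name it after.

Cell physiologists estimate maximum glycolysis from how quickly drug-treated cells acidify their medium. Yet cells given no sugar still register acidification, probably through overestimation or an unidentified acid source. A cell-free blank misses this, and so can a reading taken before the drugs.

Chemists estimate the silver in coated nanoparticles by burning off the polymer and weighing the remainder. Borate salt left from the synthesis also survives heating and gets counted as silver. In both cases, the extra arrives with the sample, where an ordinary blank cannot reveal it.

Exercise.

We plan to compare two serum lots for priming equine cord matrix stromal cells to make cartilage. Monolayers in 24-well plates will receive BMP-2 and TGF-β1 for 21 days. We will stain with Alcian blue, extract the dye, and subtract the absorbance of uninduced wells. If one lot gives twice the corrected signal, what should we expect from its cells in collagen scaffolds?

Solution. The absorbance sums everything that retains dye, so it overstates matrix wherever something else stains. Deposited matrix corresponds to the silver, and blue cell bodies to the borate. Like the sugar-free acidification, cellular staining can emerge only after treatment, so subtracting untreated wells leaves it in. The doubled signal might bring no extra cartilage, and we might buy the wrong lot.

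No prediction is justified until the stain is located. Cells that perform badly in scaffolds can turn as blue as productive ones, but their colour is internal. Whether serum changes this needs checking. Before extraction, examine coded wells at 10× and 20× with brightfield and phase contrast. Disregard blue that follows cell outlines and leaves the gaps clear. Count only fields with extracellular matrix, compare with uninduced wells, and confirm any preference after 28 days in scaffolds using safranin O and type II collagen staining.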